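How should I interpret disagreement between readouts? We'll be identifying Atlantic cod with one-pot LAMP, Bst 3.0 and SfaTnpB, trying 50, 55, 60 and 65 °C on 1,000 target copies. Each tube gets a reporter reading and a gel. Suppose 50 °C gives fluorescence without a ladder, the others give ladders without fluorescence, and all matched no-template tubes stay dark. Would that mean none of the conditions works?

Best answer: Spontaneous reporter breakdown is the obvious worry, but it would light up your blanks too.

You're asking an insensitive measurement to vouch for a sensitive one. Anything that multiplies a signal can respond to quantities that direct inspection misses. A gel needs plenty of DNA, whereas a little amplicon sets SfaTnpB cutting reporter after reporter. Insisting on both would make you throw out your one promising condition. The hotter tubes would be failing at detection, perhaps from heat damage or too much amplicon.

Since your lowest temperature would have won, go lower. This pair's optimum is about 46–48 °C after adjusting the mix, beneath normal LAMP temperatures and the 55 °C that SfaTnpB withstands alone. Try every two degrees from 42 to 54 °C, scoring only reporter signal over blanks. Dilute primers and polymerase if they suppress cleavage on heat-inactivated amplicon. Then pick the temperature that reliably detects the least template, and check it against qPCR on cod, haddock and pollock, because cooler reactions may misprime.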